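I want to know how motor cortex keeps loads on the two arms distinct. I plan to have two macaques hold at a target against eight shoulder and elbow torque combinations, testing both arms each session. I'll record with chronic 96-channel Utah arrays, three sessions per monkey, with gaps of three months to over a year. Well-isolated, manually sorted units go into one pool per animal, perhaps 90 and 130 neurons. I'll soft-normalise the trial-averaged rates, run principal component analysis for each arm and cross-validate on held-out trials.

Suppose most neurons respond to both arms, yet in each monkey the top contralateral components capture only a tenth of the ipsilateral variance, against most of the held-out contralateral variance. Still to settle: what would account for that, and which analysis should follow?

I start with a spike, which reaches an electrode, is sorted into a unit and becomes part of one row in my matrix. Could the same neuron supply several rows? Arrays can hold units for days or weeks, but most turn over across three months or more. A few survivors would slightly overstate my sample size. They would also carry their responses to both arms with them, so duplication would only reweight real tuning. It could hardly turn shared patterns into a tenfold loss of captured variance. Testing both arms in each session likewise keeps turnover from posing as an arm difference.

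Next, spikes become averaged, soft-normalised rates. If ipsilateral responses are weaker, more of their variance will be noise, which falls mostly outside the contralateral components. To explain my result alone, though, noise would have to make up nearly all the ipsilateral variance. That is unlikely with most neurons responding to both arms, and the held-out variance captured by the ipsilateral components will measure it directly.

Finally, projection leaves behind whatever points in other directions. Silent neurons cannot account for much of that, since most respond to both arms. Nor can a uniform reduction or sign reversal, which would preserve the subspace. What remains is that neurons change their relative gains and load preferences between arms, altering which ones vary together.

I would conclude that largely the same neurons represent the two arms in nearly orthogonal subspaces, allowing a downstream readout to follow one arm with little interference. Next I would compute a cross-validated alignment index in both directions, dividing the variance captured by the other arm's components by that captured by the arm's own. I would compare it with within-arm splits and covariance-matched random subspaces, since low overlap arises easily among roughly 100 neurons. Comparing pairwise correlations and preferred torque directions across arms would then show how the separation arises.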